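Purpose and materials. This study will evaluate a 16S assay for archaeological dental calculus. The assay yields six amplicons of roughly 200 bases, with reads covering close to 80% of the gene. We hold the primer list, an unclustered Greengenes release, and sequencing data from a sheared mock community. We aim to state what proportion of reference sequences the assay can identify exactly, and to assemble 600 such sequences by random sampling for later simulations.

Most sequences in an unclustered 16S database have very close neighbours, and two that differ only at unsequenced positions cannot be separated by any analysis of the reads. High coverage therefore does not imply that most entries are identifiable. Our working expectation is about 40% for the full panel, compared with around 20% for V4. Because that expectation derives from one panel and one database, a direct count will replace it.

Reference preparation. Entries with more than three ambiguous bases will be discarded, the remaining ambiguities expanded, and duplicates merged.

Primary outcome. We will predict products for every entry, accepting up to two mismatches per primer, and keep only non-primer bases covered by reads. Entries with the same result in all six regions will form a group, with non-amplification treated as a distinct result. The outcome, p, is the proportion of entries that amplify and form a group of one. It will also be tabulated as regions are added in turn.

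Sample size. We will draw the least N meeting Np − 2.33√(Np(1−p)) ≥ 600, for 99% assurance. Provisionally, p = 0.39 gives about 1,660 draws. We will reserve capacity for about 1,850, corresponding to p = 0.35, in case our primers do less well. Assuming two thirds and drawing 900 would deliver only about 350. Uniqueness will be judged against the whole prepared database, and a yield far from Np will prompt a review of the code.

Mock community. Reads will be allocated to regions by primer, and a single abundance vector fitted to all regions by maximum likelihood. We will report precision, recall and each organism's ambiguity, exp(−Σ q ln q), with q the normalised frequencies of its candidate sequences.

Interpretation. Indistinguishable entries will be listed together. A steep fall in ambiguity will not be described as exact identification while several candidates remain. Genus and species assignment will be assessed separately, since they often require much less sequence.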